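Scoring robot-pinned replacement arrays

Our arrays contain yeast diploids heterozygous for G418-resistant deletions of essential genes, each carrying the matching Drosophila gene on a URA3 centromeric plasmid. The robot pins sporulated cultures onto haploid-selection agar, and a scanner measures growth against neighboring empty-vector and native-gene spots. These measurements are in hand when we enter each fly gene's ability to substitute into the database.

1. Dissect tetrads for every negative or doubtful spot, with both controls. Haploid selection can miss roughly a third of rescue, even by native genes.
2. Grow spores nonselectively for a week, because partial rescue is slow.
3. Count small or third survivors as rescued if they resist G418, grow without uracil, and fail on 5-FOA.
4. Enter a negative only if both controls behave and none is rescued after about fifteen plasmid-bearing wild-type spores, which indicates adequate sampling.
5. Track overturned calls, because evidence is thin and other labs' results are mixed.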